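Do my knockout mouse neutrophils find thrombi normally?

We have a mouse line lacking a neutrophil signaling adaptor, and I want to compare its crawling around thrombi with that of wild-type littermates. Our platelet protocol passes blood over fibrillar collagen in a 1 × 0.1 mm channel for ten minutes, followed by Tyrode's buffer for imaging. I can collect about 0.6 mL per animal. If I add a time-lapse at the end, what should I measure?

Best answer: Record the time-lapse while whole blood is still flowing. Healthy human neutrophils crawl upstream around growing thrombi, but they slow down and lose that preference after washout or when flow stops. They probably follow attractant plumes that need a continuing platelet supply. In Tyrode's, both genotypes could look defective and hide a real difference.

Collect into hirudin, add 1 µM DiOC6 and 2 µg/mL Hoechst directly, and use the blood within three hours. Set the flow to Q = γwh²/6, where w is width, h is height and the wall shear rate γ is 100 s⁻¹. You need 10 µL/min, so 0.3 mL plus dead volume covers ten minutes of thrombus formation and twenty of recording.

Exclude rolling cells, then measure speed, step angles to the flow and distance to the nearest thrombus edge, updating the outlines as they grow. Compare each animal's distances with equally many randomly placed tracks matched in length and speed.

These conditions may not transfer to mice, so first confirm upstream bias and thrombus proximity in wild types, with a separate washout run for comparison.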